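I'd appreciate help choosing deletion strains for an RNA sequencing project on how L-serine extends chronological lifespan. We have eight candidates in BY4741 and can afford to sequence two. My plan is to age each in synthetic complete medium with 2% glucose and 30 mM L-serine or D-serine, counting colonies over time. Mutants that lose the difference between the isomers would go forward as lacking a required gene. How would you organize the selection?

Make the selection at 5 mM, against each strain's own untreated cultures. A deletion can abolish the response to 5 mM L-serine and still allow strong extension at 30 mM, so your screen could discard the genes you want. D-serine also extends lifespan at 10–30 mM, for reasons that are unknown. A vanished gap at 30 mM could therefore mean that both isomers work equally well.

1. For the parent and every mutant, prepare four conditions in triplicate: untreated, 5 mM L-serine, 5 mM D-serine, and unsupplemented medium with glucose restricted to 0.5%. Add serine at inoculation.

2. Age the cultures side by side, follow colony counts, and calculate mean lifespans with confidence intervals.

3. Within each strain, calculate L minus untreated for the total benefit, D minus untreated for the control's own effect, and L minus D for the stereospecific advantage. Some deletions already live longer, so the untreated parent is the wrong baseline for them.

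4. Look at the parent first. Expect extension with 5 mM L-serine and none with 5 mM D-serine.

5. Identify mutants that lose the L-serine benefit, with intervals narrow enough to exclude a gain like the parent's. Then examine their restricted cultures. Extension on 0.5% glucose shows that the strain can still live longer, which makes its failure to respond to serine informative. A strain that responds to neither is weaker evidence for a serine-specific requirement.

6. For the shortlisted strains and the parent, add matched 10, 20 and 30 mM doses of both isomers, again beside untreated cultures. In the parent, expect a roughly constant D-serine gain, smaller than that from restriction, while 30 mM L-serine should about equal or slightly exceed restriction.

Sequence the two mutants that most clearly lose the 5 mM benefit while still responding to glucose restriction, even if 30 mM L-serine extends their lives.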